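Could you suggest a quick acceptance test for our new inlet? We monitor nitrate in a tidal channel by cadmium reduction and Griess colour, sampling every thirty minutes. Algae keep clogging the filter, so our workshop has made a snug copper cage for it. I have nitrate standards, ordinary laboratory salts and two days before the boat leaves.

The usual test is to run standards, perhaps spiked with Cu(II), but these can pass while field readings fall 20–90% low. Estuarine thiols and chloride apparently stabilise copper from the cage as Cu(I), which destroys the assay's diazonium intermediate.

Use a plastic cage and change filters regularly. To evaluate the copper one, collect fresh channel water across the tidal salinity range and run replicates through each assembly after thirty minutes' standing. Calculate percentage bias as 100 × (copper/plastic − 1), and reject the cage if any deficit exceeds replicate scatter.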